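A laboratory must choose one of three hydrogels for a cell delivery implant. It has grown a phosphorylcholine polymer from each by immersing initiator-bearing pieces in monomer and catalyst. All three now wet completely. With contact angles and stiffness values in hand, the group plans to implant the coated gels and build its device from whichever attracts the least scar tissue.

That ranking could reflect coating roughness. Surface initiators are scarce, so each has abundant monomer, and layers can reach micrometres. Hydration gives perfect wetting, while the accompanying roughness probably drives fibrosis beyond that of bare gel.

Adding excess free initiator shares the monomer among many chains, giving:

Repeat units ≈ conversion × [monomer]/[free initiator].

Thus 500 mM monomer with 50 mM free initiator yields about ten units at high conversion. Remake all three accordingly, expecting little change in wetting. Verify grafting and no added roughness, choose by toughness and tissue match, and test against bare controls.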